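In molar ascorbate, a positively charged dye that must clump to drive light-powered hydrogen production can dissolve and stop working. Ascorbate is added only to donate electrons, but probably also displaces the counterions holding the clumps together. A helper present in great excess can have effects well beyond its assigned job.

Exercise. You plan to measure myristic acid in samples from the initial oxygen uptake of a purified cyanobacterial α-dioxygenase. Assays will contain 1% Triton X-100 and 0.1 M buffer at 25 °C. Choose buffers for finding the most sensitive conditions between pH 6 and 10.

Solution. The helper in excess is now the buffer, and the catalyst at risk is the enzyme. Inhibition would make the assay seem insensitive and usable over only a narrow range. Added iodide rescues the dye, but the enzyme's inhibition is unexplained, so we change the medium instead.

α-Dioxygenases can lose much of their activity in phosphate and certain sulfonate buffers, including PIPES. A universal mixture can therefore lower and reshape the entire pH curve. Choose 0.1 M acetate for pH 6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Run the same myristic acid standard in both Tris and glycine at pH 9, and attribute any reproducible difference to the buffer.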